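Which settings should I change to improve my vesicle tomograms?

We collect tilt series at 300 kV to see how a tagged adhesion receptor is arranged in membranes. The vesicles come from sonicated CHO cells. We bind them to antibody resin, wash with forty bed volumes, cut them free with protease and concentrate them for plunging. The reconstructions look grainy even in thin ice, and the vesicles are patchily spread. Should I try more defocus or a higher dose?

Everything in the ice along the beam's path contributes to each image, including molecules too small to recognise individually. Protease, residual proteins and fragments can remain after affinity capture, and they may be obscuring your receptor. Changing dose or defocus leaves them in place, and a spin filter enriches any that exceed its cutoff.

I would therefore add gel filtration before adjusting the microscope. Take the cold eluate down to 0.5 ml, clarify it for 2 minutes at 10,000g, and run it through a Superose 6 Increase 10/300 in the same buffer. Keep the void peak near 8.5–9 ml, concentrate that to roughly 30 µl, and plunge at once. The vesicles need not separate from one another for this to work, since they only have to emerge ahead of the smaller material. If few come back, look in later fractions for very small ones.

Both contrast and spread can improve considerably, although the evidence is limited and comes from single-particle work. Check by imaging material from before and after the column, matching vesicle concentration and ice thickness.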